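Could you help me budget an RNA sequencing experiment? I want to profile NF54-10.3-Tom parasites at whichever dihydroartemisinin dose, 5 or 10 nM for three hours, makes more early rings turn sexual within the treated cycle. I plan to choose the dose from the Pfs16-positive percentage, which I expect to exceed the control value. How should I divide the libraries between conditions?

Those percentages come from marker staining, which rises after early rings receive this pulse even while reporter and gametocyte counts stay about flat. You could therefore spend your libraries on a dose with no confirmed extra conversion.

Choose using Giemsa smears. Keep washed treated and control cultures in 50 mM N-acetylglucosamine from day 1, and calculate 100 × day-4 gametocytaemia / day-1 parasitaemia, measuring the latter before rupture. Compare gametocytaemia itself too. Allocate libraries once those counts are in, and describe any dose that raises only Pfs16 as a drug-response condition with conversion unconfirmed.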